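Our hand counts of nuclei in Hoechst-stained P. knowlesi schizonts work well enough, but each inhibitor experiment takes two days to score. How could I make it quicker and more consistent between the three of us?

I'd switch to saved images and one shared CellProfiler pipeline, leaving you only the overlays to check. After a few days of setup, scoring should take an hour or two.

Prepare sparse monolayers and take z-stacks at 100x with 0.3 µm steps and a fixed, unsaturated exposure. On maximum projections, identify each parasite from a blurred copy of the Hoechst image, then count the spots within it. Export total Hoechst intensity too, since crowded nuclei merge in mature schizonts. About 100 parasites per condition per replicate is usually enough.

Validate it on 100 schizonts, including treated ones, that all three of you count blind. If the software differs from you no more than you differ from each other, lock the settings. Should overlapping nuclei defeat it, try 3D spot detection in Fiji.

Report the counts as Hoechst foci, since an undivided nucleus may hold several segregated chromosome sets. If an inhibitor blocks segmentation, also count nuclei on Giemsa smears at a key dose. Clearly fewer nuclei than foci suggests failed division, though confirming it takes nuclear envelope imaging.

If you mainly need to know whether an inhibitor reduces replication, flow cytometry with SYBR Green is quicker still. Use rings as the one-genome reference and keep microscopy for the key doses, because DNA content won't reveal failed segregation or division. For occasional experiments, simply splitting coded images between you may do, with everyone scoring a share of every condition.

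Whichever you choose, holding schizonts with the egress blocker compound 2 for the last three hours stops your controls losing their highest counts to rupture.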